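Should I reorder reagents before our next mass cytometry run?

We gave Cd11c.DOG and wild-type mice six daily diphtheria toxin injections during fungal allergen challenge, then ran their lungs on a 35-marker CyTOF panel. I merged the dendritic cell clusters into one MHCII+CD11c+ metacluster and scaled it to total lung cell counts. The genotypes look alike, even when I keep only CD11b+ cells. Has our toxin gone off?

Split that metacluster into XCR1+ cDC1s, CD26-high Mgl2+ cDC2s, CD26-low CD64+ inflammatory DCs and the remainder. With repeated dosing in inflamed lung, inflammatory DCs can exceed control numbers enough to hide the entire conventional loss. Both your totals include them, whichever instrument does the counting.

For each subset, compute 1 − (mean DOG count / mean wild-type count). If both conventional subsets fell, depletion worked. This pattern has only narrow evidence behind it, so verify the inflammatory gain yourself. Suspect the toxin if cDC1s, plasmacytoid DCs and alveolar macrophages persist.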